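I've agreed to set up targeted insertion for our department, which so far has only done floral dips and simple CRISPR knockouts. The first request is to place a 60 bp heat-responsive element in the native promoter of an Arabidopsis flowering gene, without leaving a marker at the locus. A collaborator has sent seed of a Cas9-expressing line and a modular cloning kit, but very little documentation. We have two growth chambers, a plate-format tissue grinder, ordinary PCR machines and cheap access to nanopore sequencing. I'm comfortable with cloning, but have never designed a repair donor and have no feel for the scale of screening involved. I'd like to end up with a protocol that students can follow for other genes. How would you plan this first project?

I'd use egg-cell Cas9 with a donor on a T-DNA, allowing a year and 500 to 1,000 transformants. Expect precise insertion in around 1% or fewer.

First, nanopore sequence the kit plasmids and the collaborator's line to identify the promoter and markers. If Cas9 is egg-cell driven and active, dip that line using a different marker. Otherwise, build an all-in-one with egg-cell intronised Cas9, or temperature-tolerant Cas12a if the promoter is too AT-rich. Compare three guides singly in your chosen system by scoring indels in about 24 T1s each. Default to one cassette of the best, since extras may add no cutting and can reduce precise insertions when one guide already targets well.

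For the donor, flank the element with 800 to 1,000 bp arms from your accession. Insert within 10 bp of the cut, disrupting the guide site while avoiding known motifs. Keep a red seed marker outside the arms so it segregates away.

Dip about 30 plants, then screen T1 leaves in pools of eight, pairing an element primer with one beyond an arm so the donor alone cannot score. Confirm positives by nanopore sequencing from outside both arms, since one-sided events and copies elsewhere are common. Require T2 homozygotes that lack the wild-type band, and compare flowering with wild-type siblings with and without heat.

If T1 yields nothing, screen T2 pools from lines that cut well, since targeting can recur each generation. Three or four cassettes may also help then. Their effect varies between loci and labs, so check against the single cassette, counting precise alleles rather than junction positives. For the student protocol, fix the backbone so only the guide, donor and primers change.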